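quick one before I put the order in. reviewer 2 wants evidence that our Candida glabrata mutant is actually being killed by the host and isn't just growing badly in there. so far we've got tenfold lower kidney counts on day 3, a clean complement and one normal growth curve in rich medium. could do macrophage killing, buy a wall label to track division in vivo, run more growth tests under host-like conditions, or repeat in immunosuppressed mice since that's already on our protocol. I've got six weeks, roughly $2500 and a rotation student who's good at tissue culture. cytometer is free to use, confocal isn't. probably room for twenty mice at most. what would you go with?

I'd order the wall label and use the mice for a short time course, with the student running macrophage killing alongside. Division and viable counts from the same kidneys address the reviewer's question most directly.

1. Spend two weeks piloting a covalent label such as FITC or an Alexa Fluor NHS ester. Mothers keep the labelled wall and daughters are unlabelled, so you need an independent way to find all the yeast, such as an anti-Candida antibody or calcofluor white. Check that labelling spares viability, and use two mice to confirm you can recover enough cells for cytometry. Check protocol coverage now.

2. In weeks three and four, infect sixteen mice at your usual dose, with four per strain harvested at about 4 hours and four at 24 to 48 hours. Split each homogenate between CFU and cytometry. The early point also reveals any difference in seeding. Similar division with fewer viable mutants supports killing, while less division with steady counts means poor growth. Interpret the labelled fraction alongside absolute counts, because destroyed cells disappear from the analysis.

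3. Meanwhile, have the student infect macrophages with parent, mutant and complement at an MOI of about 1, wash after an hour, and plate lysates then and at 4 and 24 hours, in three independent experiments. C. glabrata replicates inside macrophages, so look for a fall below the initial uptake count, and plate supernatants to account for detached cells.

Add inexpensive growth curves at 37°C in serum, low glucose and low iron. In week one, also compare all three strains by curves and dilution spots at 36, 37, 38 and 39°C, checked with a probe. Healthy mice approach 38°C nightly, so a mutant that falls behind the parent there could give low counts without immune killing.

Allow roughly $1,200 for mice and housing, $700 for staining and $400 for culture, subject to local prices.

If the pilot yields too few yeast, use the remaining mice for CFU at 4 hours and day 3, since a net decline shows loss that slow growth alone cannot produce, though it won't prove faster killing than the parent. I'd choose immunosuppression only if the reviewer wants the responsible immune cells implicated, as both strains may rise and leave the answer ambiguous. Cyclophosphamide may also cool mice by about 1°C, which could selectively rescue a heat-sensitive mutant. That may not hold in your model, so if you use it, measure day and night core temperatures in treated and vehicle mice.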